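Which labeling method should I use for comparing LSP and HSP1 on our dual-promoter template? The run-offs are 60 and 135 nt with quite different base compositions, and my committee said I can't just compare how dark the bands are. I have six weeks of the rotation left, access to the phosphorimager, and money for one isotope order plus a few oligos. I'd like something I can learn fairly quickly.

Use alpha-32P UTP and divide each band's signal by the number of U residues in that transcript. This corrects for both length and composition, which answers your committee's objection.

1. Order 250 µCi once your proteins and template are ready, since the half-life is about 14 days.
2. Start with your lab's usual 20 µL reaction, using 400 µM ATP, 150 µM each of CTP and GTP, 10 to 25 µM UTP and 2 to 5 µCi of label. Incubate for 30 minutes at 32 °C.
3. Stop with formamide/EDTA, run an 8 to 10% urea gel, and image without saturating either band.
4. Subtract background and divide by the U count, which is the number of T residues in the transcribed part of the nontemplate strand. Equal signals from RNAs with 15 and 45 U residues mean three times as many molecules of the first.
5. Report the LSP to HSP1 ratio within each lane, from three independent experiments.

Keep the TFAM to DNA ratio fixed, because the promoters respond differently to it. Also run one time course to check linearity, and one reaction at higher UTP to check that the longer transcript isn't being penalized.

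Gamma-32P ATP gives one label per transcript and is better for counting abortive products, but its weaker signal makes it a riskier use of your only order. If you do choose it, use it to kinase the RNA trimer AAA (+1 to +3), which primes both human promoters. With 10 µM primer and 500 µM NTPs, you can compare the primed run-offs directly. Don't substitute AA, which slips or forms a dead end at LSP, or AAG, which primes poorly there.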